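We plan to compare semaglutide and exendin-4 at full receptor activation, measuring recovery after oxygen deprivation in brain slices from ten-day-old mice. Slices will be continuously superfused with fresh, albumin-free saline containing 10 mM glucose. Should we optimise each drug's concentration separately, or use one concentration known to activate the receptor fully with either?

Semaglutide's binding to albumin is the usual objection, but your saline has none. A common concentration also raises the question of whether it pushes one candidate outside its useful range, making it look inferior. That happens in injured mouse pups, where semaglutide can cause prolonged hypoglycaemia and deaths at a dose tolerated with exendin-4. This probably masks protection, and warrants blood glucose checks and a lower dose with glucose support.

For that to happen, though, the drug must be able to lower the brain's sugar supply by acting on the rest of the body. Your slices have no pancreas, liver or circulation, and the reservoir fixes their supply at 10 mM. Take your second option, and run both drugs at the one fully activating concentration alongside vehicle.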